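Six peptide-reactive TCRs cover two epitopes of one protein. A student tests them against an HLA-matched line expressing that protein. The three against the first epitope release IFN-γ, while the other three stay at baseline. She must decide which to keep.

**How can this pattern arise?** Cells display epitopes unequally. Low expression combined with modest avidity can leave useful receptors silent, and cell type may contribute.

**Should she discard the silent three?** Not yet. The responders validate this line for their own epitope only.

**What should her screen have included?** It needed two or more unrelated HLA-matched cell types, differing antigen levels including a high one, and antigen-free controls. She should call a TCR a nonrecognizer only if it misses a target that specifically activates another against the same epitope.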